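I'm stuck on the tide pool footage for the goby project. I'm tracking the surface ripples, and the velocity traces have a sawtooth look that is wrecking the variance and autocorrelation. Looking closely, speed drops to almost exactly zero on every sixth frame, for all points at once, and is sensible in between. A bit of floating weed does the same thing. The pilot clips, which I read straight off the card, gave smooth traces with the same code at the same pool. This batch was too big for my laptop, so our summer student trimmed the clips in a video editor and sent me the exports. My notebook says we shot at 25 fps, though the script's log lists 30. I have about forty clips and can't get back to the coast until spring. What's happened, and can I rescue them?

The editor almost certainly exported your 25 fps footage at 30 fps, repeating one frame in every five to fill the difference. That makes every sixth frame a duplicate with no movement. The real frames should all still be there, so the clips are rescuable.

1. If the originals survive on the card or the student's computer, use them. Trim with LosslessCut or ffmpeg's stream copy, which avoid recompression, or read them one frame at a time to spare your laptop's memory.
2. Otherwise, remove the duplicates with `ffmpeg -i in.mp4 -vf decimate=cycle=6 -c:v libx264 -crf 0 -an out.mp4`. This drops the most nearly repeated frame in each group of six, so it copes with clips starting at different points in the cycle. The lossless files will be large.
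3. If space is tight, skip the duplicates in your script instead. Find them by the regular dips in mean absolute difference between frames, which won't quite reach zero because of compression.
4. Retrack with a time step of 1/25 s. Using 30 fps makes even the sensible-looking speeds 20% too high, so deleting or smoothing the zeros isn't enough.

Try one clip before running all forty. Its duration should be unchanged, with the zeros and the autocorrelation peak at six frames gone.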